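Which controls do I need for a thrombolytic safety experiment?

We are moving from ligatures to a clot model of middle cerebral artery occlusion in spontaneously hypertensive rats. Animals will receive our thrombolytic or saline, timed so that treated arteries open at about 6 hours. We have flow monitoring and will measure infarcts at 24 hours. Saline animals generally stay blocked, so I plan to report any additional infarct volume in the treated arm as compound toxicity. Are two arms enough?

No, because your arms differ in both drug exposure and late reflow. An artery that stays blocked does not necessarily produce the largest infarct. With a snare in this strain, expect reopening at 6 hours to give about one and a half times the permanent volume without any drug. Reopening at 2 to 4 hours roughly matches permanent occlusion, so early time points give no warning.

The evidence is slim, comes from hypertensive males, and is inconsistent across laboratories. You need to measure whether and when the excess appears in your preparation.

1. Pilot drug-free reopening against permanent occlusion, at the time your compound actually restores flow.

2. Include a permanent group, a vehicle group reopened at that time, and shams. Since saline will not reliably clear a clot, add a companion ligature experiment with drug and vehicle animals released together. Judge toxicity between those two, remembering that a ligature only approximates clot lysis.

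3. Size each group as 16 × (SD / difference)² + 1, for 80 percent power at two-sided 5 percent. Begin with an SD of 40 to 45 mm³ and update it from the pilot. An SD of 45 and a difference of 60 require 10 rats, plus an allowance for exclusions.

4. Confirm reopening, visually where possible. Keep anesthesia and feeding alike, check glucose before reflow, and time every endpoint from occlusion onset.

5. Compute volume as the sum of (contralateral area − surviving ipsilateral area) × slice thickness. Report the contralateral to ipsilateral hemisphere ratio too, where values below 1 indicate edema.

6. If reopened controls exceed permanent ones, examine swelling and shams before suspecting technique. If they match, recheck patency.

A similar excess in reopened drug and vehicle animals points to reflow, while a further excess with drug implicates the compound. Neither establishes lasting tissue loss, since residual edema can contribute at 24 hours.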